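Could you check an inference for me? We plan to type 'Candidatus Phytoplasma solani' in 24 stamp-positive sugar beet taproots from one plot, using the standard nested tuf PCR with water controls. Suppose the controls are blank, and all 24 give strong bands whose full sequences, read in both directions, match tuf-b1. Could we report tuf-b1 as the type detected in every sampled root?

A claim about a whole set always makes me look for members that went unread or were sorted too coarsely, because either can produce false uniformity. In beet, the standard PCR can unaccountably lose nearly half of the positives, and typing by HpaII alone hides tuf-d within tuf-b.

The first problem requires missing results, and your supposed outcome has none. The second requires reliance on that digest, whereas sequencing distinguishes tuf-d directly, as well as tuf-b1 from tuf-b2.

So yes, you could. Keep your present primers, align the reads with reference sequences as usual, and report tuf-b1 in 24 of 24 roots.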